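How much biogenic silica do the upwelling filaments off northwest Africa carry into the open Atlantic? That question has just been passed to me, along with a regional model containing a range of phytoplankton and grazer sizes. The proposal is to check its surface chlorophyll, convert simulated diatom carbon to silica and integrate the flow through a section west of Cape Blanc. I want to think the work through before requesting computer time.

My whole silica flux scales with diatom biomass, and a filament could have the right chlorophyll with hardly any diatoms in it. A size-structured California Current model on global rates has this weakness. Give all its grazers one low-prey refuge and diatoms rank last, even with a common threshold as high as 1 mmol C/m³. Remove the refuge and they barely occur. Thresholds scaled to grazer volume hand them the coast. I can't assume any of that off Africa, but it tells me where to look.

I will therefore begin with shipboard estimates of coastal biomass for each group. If the model's diatoms roughly agree, I can go straight to the transport calculation.

If they are well short, every grazer gets its own threshold, T = 0.012·V^0.27 mmol C/m³, from its volume V in µm³. The food it can use is X = max(F − T, 0), F being all its prey weighted by preference. I then take out the old saturation and refuge factors and scale its maximum grazing rate by X/(X + k)·(1 − exp(−ΛX)), keeping the half-saturation constant k and setting Λ to 1 m³/mmol C.

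Computer time is tight, so a coastal box supplied with upwelled nutrients will do for the test. I need two runs that differ only in the refuge. Both go against observations of diatoms, chlorophyll, zooplankton sizes and the carbon ratio of zooplankton to phytoplankton. If that ratio comes out low, I will try 0.025 in place of 0.012, which in the California model raises it and favors slightly bigger plankton.

I anticipate mostly nano- and microzooplankton, and the largest diatoms staying absent. That absence could matter for silica, so I will see how much of the observed stock those cells hold.

If diatoms recover and these gaps are tolerable, I will request the full simulation with the new thresholds. If not, I will spend the time on nutrient supply, growth and grazing rates, prey switching and mortality.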